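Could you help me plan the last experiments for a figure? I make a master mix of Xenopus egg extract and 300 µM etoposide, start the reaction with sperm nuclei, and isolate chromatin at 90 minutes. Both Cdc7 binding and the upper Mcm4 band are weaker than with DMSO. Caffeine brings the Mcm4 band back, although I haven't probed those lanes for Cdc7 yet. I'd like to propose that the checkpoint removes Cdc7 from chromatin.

Repeat the experiment with etoposide added about 30 minutes after the sperm, once microscopy shows nuclei at 23 °C. In your master mix, it traps topoisomerase II during decondensation, which stunts nuclei and can lower Cdc7 without any checkpoint involvement.

1. Include additions at 0 and 15 minutes, and run every timing with vehicle and with or without 5 mM caffeine. Not every group sees the same behaviour, so you need this check.
2. Harvest at 40, 60 and 90 minutes, counting from sperm addition. Record nuclear size and blot topoisomerase II, Cdc7, Mcm4 and PP1.
3. Confirm that late dosing still triggers the checkpoint, for example through Chk1 phosphorylation.
4. Box the Mcm4 band in two equal halves and calculate 100 × upper signal / total signal.
5. Probe your existing caffeine lanes for Cdc7. If it is still low, drop the claim that the checkpoint removes it.

I expect late dosing to preserve the shift, because Cdc7 has capacity to spare. Your present result probably combines reduced Cdc7 with checkpoint-driven dephosphorylation by PP1, and caffeine need only relieve the latter to rescue Mcm4.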